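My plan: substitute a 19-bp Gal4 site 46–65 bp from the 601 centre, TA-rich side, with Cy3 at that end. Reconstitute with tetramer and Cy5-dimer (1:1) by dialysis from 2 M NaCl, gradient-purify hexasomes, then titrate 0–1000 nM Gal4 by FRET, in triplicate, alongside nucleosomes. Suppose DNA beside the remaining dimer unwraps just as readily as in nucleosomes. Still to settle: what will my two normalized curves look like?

The shape of each curve depends on which particles change FRET when Gal4 binds. Salt dialysis with limiting dimer gives a mixture that the gradient separates by composition, but not by orientation. On 601, the single dimer strongly prefers the TA-rich side, placing it beside the Gal4 site and Cy3. The substituted sequence could weaken that preference, although it leaves the inner TA steps intact. Any reversed hexasomes would have an already unwrapped Cy3 end, with little FRET to lose. They would mainly reduce the amplitude, which normalization removes. They could also consume Gal4, but that matters only if their concentration approaches the titration midpoint, which is unlikely for a minority of a low-nanomolar sample.

The labels introduce another difference, because nucleosomes carry up to two Cy5 dimers and hexasomes only one. Starting FRET and total change can therefore differ, and Gal4 does not have to alter either dye chemically for the signal to fall. Provided each particle switches between an unbound and a bound FRET level, scaling to its own endpoints still gives fractional occupancy. The dyes' modest effects on wrapping should be largely shared.

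Dilution and tube surfaces could strip dimers, while residual gradient medium or salt could alter unwrapping. A misleading shift would require appreciable decay during the titration or unequal buffers. With both samples exchanged into the same buffer and measured promptly, neither is likely, and particles that have already lost their Cy5 contribute no transition.

The two normalized curves should therefore essentially overlap. Each should fall from 1 to 0 as a single saturating binding curve, sigmoidal on a logarithmic Gal4 axis, with the same midpoint, roughly in the nanomolar to tens of nanomolar range depending on salt. The hexasome's raw FRET change may be smaller, but no substantial leftward shift or second phase is expected. The overlap describes the side retaining the dimer and says nothing about accessibility on the other side.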